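When you monitor corn earworm (Helicoverpa zea) with pheromone traps, you might expect color to matter little to a night-flying moth. Yet a wire Hartstack cone wrapped in white cheesecloth catches more males than the standard bare one. The gain can be about 1.4-fold, 1.8-fold or fivefold. What drives that variation isn't established, so don't count on fivefold.

The reason is that males use vision as well as pheromone to find a trap, and its shade matters. With the same trap and cloth, white can catch roughly half again as many as black, and catch can rise modestly with fabric brightness. Males probably respond to brightness against foliage rather than hue, but the advice is the same either way.

Wrap both the cone and the collector in white cheesecloth, because wrapping only the collector gives no clear gain. Use cloth that has been dyed, fixed and washed without detergent. Avoid spray paint, whose odor may interfere with trapping, though that evidence is anecdotal. Use yellow cheesecloth as an alternative, since it can match or beat white. Green can also match white, but it doesn't consistently beat bare wire.

If you prefer not to wrap, fit the wire cone with a white plastic top. This can roughly double the catch, bringing it about level with a commercial white nylon cone. A fully white-wrapped cone can catch roughly twice as many males as nylon, but that advantage is known only from the single setting where wrapping gives its fivefold gain. If you use bucket traps, choose the green, yellow and white model, which catches about three times as many males as the all-green one. In some places, however, all-green buckets outcatch both cones and clear buckets.

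White wrapping beats bare wire at corn and sorghum field edges in North Carolina, in both bright and dim moon phases. Its benefit isn't established in other regions or crops, in sparse populations or for lone traps. Don't assume that spray thresholds based on bare traps carry over to wrapped ones. Keep your usual traps for cabbage looper, soybean looper and codling moth, which favor darker traps, and for tobacco budworm, which favors green or orange over white or yellow.

Check the gain locally before converting your traps. Set white-wrapped, yellow-wrapped and bare cones 20 m apart in at least two blocks. Rotate their positions nightly for six nights, swap lures among traps, and compare each type's share of each night's catch. Adopt a wrap that consistently beats bare wire, and keep bare wire if neither does.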